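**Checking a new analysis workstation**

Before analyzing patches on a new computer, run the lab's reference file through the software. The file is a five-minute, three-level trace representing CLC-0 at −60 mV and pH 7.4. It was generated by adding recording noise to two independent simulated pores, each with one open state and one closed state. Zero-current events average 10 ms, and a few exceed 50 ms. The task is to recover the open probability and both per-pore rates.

1. **Confirm the source of the trace.** In real Y512A recordings, frequent slow-gate closures blend into the fast ones, so we exclude zero-current events beyond about five fast time constants. This file was generated without a slow gate, so that exclusion is unnecessary.
2. **Idealize all three levels and keep every event.** An exponential distribution naturally puts just under 1% of its dwells beyond five time constants. The few long events are true fast closures, and removing them would bias the opening rate upward.
3. **Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) from the total time at each level.** Time at level one counts as half because only one of the two pores conducts.
4. **Calculate the rates from the counts Nᵢⱼ of transitions from level i to j.** Opening is (N₀₁ + N₁₂)/(2T₀ + T₁), and closing is (N₂₁ + N₁₀)/(2T₂ + T₁). The factors of two appear because either pore can make the move.
5. **Compare the answers with the generator's settings.** They should agree apart from sampling error and any brief events lost to filtering, which confirms that the software is set up correctly.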